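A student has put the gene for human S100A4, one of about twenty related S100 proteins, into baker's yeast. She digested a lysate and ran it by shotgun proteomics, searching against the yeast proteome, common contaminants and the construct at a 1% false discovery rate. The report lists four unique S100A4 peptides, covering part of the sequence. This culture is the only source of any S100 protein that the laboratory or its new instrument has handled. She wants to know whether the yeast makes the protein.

Most people would apply the rule of two unique peptides, and following the signal back to its source shows that this is right here.

Matches assigned to a protein can come from the protein itself, from misassigned relatives, from earlier injections or from chance. When samples contain a family of similar proteins, or share an instrument with strong positives, the second and third sources are plausible. Samples lacking a gene may then show several of its unique peptides, although the cause is unproven. In that setting, one compares coverage and abundance of exclusive peptides across separately run samples, and reads patchy, trace signal as probable absence.

Here both sources drop out. The lysate contains no other S100 protein to misassign, and no earlier sample could have left any behind. That leaves real protein and chance, and four distinct chance matches to one small protein are very unlikely after filtering.

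She should therefore count the four peptides as usual and report S100A4 as detected. Partial coverage is ordinary, because some peptides are too short or ionize poorly.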